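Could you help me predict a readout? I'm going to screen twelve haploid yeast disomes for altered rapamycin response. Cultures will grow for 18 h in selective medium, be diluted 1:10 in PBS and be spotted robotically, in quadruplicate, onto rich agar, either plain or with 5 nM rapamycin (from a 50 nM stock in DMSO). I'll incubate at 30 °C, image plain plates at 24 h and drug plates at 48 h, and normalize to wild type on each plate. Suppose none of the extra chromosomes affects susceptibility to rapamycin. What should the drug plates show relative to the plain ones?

Your stock concentration determines what else goes into the agar. Going from 50 nM to 5 nM is a tenfold dilution, so the drug plates will contain 10% DMSO and the plain plates none. Yeast tolerate about 1% well, but 10% substantially slows growth and stresses membranes. Normalizing to wild type removes only the shared effect, and disomes often differ in stress tolerance, so you cannot expect the solvent to cancel.

The imaging times could also shift the ratios, because slow strains catch up as wild-type spots approach saturation. That is probably the smaller problem here, since solvent and drug together will delay saturation.

Even with identical rapamycin susceptibility, I would expect poor growth on the drug plates, with some disomes probably departing from their plain-plate ratios, most often looking hypersensitive. Those apparent hits would reflect DMSO tolerance, and this design could not separate them from rapamycin responses or predict which strains will shift.

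Use a 5 µM stock at 1:1,000, put the same 0.1% DMSO in the control plates, and image at comparable, unsaturated wild-type growth. Each disome should then show about the same normalized growth on both plates, retaining its own baseline defect.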